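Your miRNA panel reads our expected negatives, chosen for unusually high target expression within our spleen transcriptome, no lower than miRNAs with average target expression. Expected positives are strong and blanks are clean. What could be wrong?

Most likely the panel is fine and the expected negatives aren't truly negative. High target expression within one transcriptome is weak evidence that a miRNA is absent. An abundant miRNA can push its targets down detectably, but an absent one just leaves them at baseline, as do most weakly expressed miRNAs. Your high and average groups may therefore both be mostly low miRNAs, with the unusually high scores reflecting transcription, UTR length or the kinds of genes in those sets.

The quickest check is to see where both groups sit relative to the blanks and positives, then look them up in a public spleen small RNA-seq dataset from your species.

1. If both groups are near the detection limit or far below the positives, and the public data agree, there is no difference for the panel to find. Choose new negatives from measured miRNA abundance. Tissue-restricted ones such as miR-122 from liver, miR-208a from heart and the embryonic miR-302 family are sensible candidates.

2. If some expected negatives are substantial in both datasets, they are really present. Spleen is a mixture, so a miRNA can be abundant in one cell type while its targets are high in another. Red cell miR-451a is a good example of a miRNA whose source contributes little to the target profile. Drop these as controls, or use sorted cells if the relationship itself matters.

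3. If some read well above background on the panel but are absent by sequencing, cross-reaction becomes plausible, and clean blanks wouldn't reveal it. Check for abundant relatives differing by a base or two, and confirm with an independent assay or a synthetic version of the relative.

I'd start with any tissue-restricted miRNAs already on the panel, since that needs no new run. If they read near blank, carry on with your data. If they also read high, we should investigate sample-dependent background before you interpret any low signals.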